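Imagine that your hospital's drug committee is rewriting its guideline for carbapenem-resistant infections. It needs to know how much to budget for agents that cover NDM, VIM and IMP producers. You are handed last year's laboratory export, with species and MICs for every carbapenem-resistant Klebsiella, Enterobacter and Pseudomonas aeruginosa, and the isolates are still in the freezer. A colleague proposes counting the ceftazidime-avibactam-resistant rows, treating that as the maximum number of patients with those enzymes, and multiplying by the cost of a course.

Now, is that count really a maximum? It would be if every metallo-β-lactamase producer tested resistant. But these enzymes run on zinc, and standard media apparently provide too little for some strains. Those strains land in the susceptible rows, and they can stay there when you retest by broth microdilution.

Nor can you apply a fixed correction. In Pseudomonas, up to about a tenth of carriers may look susceptible. In Enterobacterales it might be none, or approaching a quarter, depending on the collection.

So the most important thing you do is open the freezer. Take one isolate per species per infection, whatever its ceftazidime-avibactam result, and run PCR for NDM, VIM and IMP. Build the budget on the number of infections with a carrier. For each species, divide the susceptible carriers by all carriers, and you have the share your colleague would have missed.

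Second, ask whether those susceptible carriers make a working enzyme. Prepare paired broth suspensions, with 5 mM EDTA in one. Incubate a 10 µg meropenem disk in each for four hours, then overnight on a susceptible E. coli lawn. You are looking for carbapenemase activity without EDTA and a zone at least 5 mm bigger with it. If you don't see that, sequence. The gene may be broken, or a serine carbapenemase may be covering the effect.

Third, and only for active enzymes, you can explore zinc. Run replicate MICs with and without zinc sulfate, adding several levels from about 0.07 to 0.17 mM, with control strains and growth controls. Resistance often emerges, though a producer can remain susceptible. Support for this technique is limited, and it has no place in routine reporting.

Finally, write direct testing before treatment into the guideline. A positive test should prompt a call to the treating team and a warning on the susceptible result, because we do not yet know whether those patients respond.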